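A bead held in a laser trap can pull the same way along a microtubule again and again, despite carrying opposing motors. Probably the same patch keeps facing the track. Let it tumble, and it may reverse.

Fluorescence from fusing vesicles can be strong in every replicate, yet weak once the two populations exchange labels, possibly because dyes transfer without fusion. Both observations look secure because the repeats preserve the original setup.

**Exercise**

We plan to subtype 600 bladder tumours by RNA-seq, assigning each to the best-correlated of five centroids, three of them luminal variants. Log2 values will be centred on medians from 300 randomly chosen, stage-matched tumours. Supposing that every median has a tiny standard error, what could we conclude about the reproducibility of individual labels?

**Solution**

Those errors come from within one setup: the subset is our bead orientation or dye assignment. They don't say how near each tumour lies to a boundary, where a tiny shift changes the winner. With related luminal classes, we should suspect that labels are less reproducible than the medians suggest.

In PAM50 breast subtyping, such near ties leave about 5% of calls differing between large, receptor-matched references. Recentring on equally weighted subtype means reduces that to about 1%.

Try this for bladder. From the preliminary labels, compute each gene's mean within each class using all 600 tumours. Average the five means, subtract from the original log2 values and reclassify. Repeat everything from ten random subsets, and claim only the pairwise agreement that you measure.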